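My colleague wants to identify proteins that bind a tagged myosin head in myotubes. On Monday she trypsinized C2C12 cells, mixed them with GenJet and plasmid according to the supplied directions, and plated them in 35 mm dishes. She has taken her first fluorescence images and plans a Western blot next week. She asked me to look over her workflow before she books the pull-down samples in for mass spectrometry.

I would restart the cultures before booking. Transfecting in suspension compromises fusion and expression, so she risks having little bait and missing partners found only in myotubes. She should transfect myoblasts while they are attached and about 95% confluent. Each dish needs just 200 µL serum-free DMEM as cover, followed by 2 µg plasmid and 8 µL GenJet, preincubated for 15 minutes in a further 200 µL. After 20 minutes at 37°C, she should add 2 mL growth medium, then begin differentiation about 3.5 hours later.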